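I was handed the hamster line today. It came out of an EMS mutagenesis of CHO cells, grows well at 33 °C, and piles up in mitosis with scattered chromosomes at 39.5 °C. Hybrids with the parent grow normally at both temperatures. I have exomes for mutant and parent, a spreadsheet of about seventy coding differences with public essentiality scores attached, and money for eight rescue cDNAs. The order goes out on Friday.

My instinct is to pick missense changes in essential genes, but that assumes heat is breaking a protein. These cells could instead completely lack something they only need when hot. So I will keep homozygous or hemizygous stops, frameshifts and canonical splice changes alongside the missense ones. I won't penalize dispensable genes either, because scores measured at 37 °C cannot tell me what is needed at 39.5 °C. The scattered chromosomes can do the narrowing. Spindle, kinetochore and cohesion genes go first, and my eight cDNAs will cover both explanations.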